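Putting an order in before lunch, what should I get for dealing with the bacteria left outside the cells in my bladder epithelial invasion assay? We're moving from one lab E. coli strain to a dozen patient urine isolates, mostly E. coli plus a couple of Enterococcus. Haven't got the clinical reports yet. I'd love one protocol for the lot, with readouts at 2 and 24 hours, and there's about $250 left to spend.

I'd order gentamicin, amikacin and ampicillin, which should fit within $250 as small powder packs. You can use one schedule for everything, but probably not one drug. Some urinary E. coli resist gentamicin, though most remain amikacin susceptible, and enterococci usually need a cell wall agent alongside gentamicin for reliable killing.

After infection, wash and treat for two hours with gentamicin at 100 µg/mL, substituting amikacin at 200 µg/mL for resistant E. coli and adding ampicillin at 100 µg/mL for enterococci. Harvest the early wells, then cut the concentrations tenfold until 24 hours to limit intracellular killing. Wash three times before lysing in 0.1% Triton X-100.

First, test each isolate at your full inoculum in assay medium without cells. Wash and plate to confirm that survivors fall well below your expected invasion counts, and check that the overnight dose prevents growth. Ask the clinical lab about high-level gentamicin resistance in the enterococci, since it abolishes synergy and may not appear on urine reports.

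Keep the change for vancomycin in case of ampicillin resistance, which is common in E. faecium. For anything that still survives, use inside/outside immunostaining.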